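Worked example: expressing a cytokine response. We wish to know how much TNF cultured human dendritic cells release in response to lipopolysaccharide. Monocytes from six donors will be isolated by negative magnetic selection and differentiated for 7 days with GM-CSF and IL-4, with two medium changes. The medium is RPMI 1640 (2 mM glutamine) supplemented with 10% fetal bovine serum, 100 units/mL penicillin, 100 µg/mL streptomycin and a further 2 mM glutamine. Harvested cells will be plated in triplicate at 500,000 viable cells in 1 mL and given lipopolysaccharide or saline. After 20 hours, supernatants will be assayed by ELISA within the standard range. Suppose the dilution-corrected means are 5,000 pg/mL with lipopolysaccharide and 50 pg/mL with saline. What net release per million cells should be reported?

The ELISA gives a concentration, so converting it to release per cell requires the culture volume and the number of cells in the well. Both are known: each well holds 1 mL and receives 0.5 million viable cells. Because the cells are counted after differentiation and harvest, losses during the preceding seven days do not affect the denominator. The readings are already corrected for dilution, so no further factor is needed.

One possible concern is that the cell number changes during stimulation. Monocyte-derived dendritic cells essentially do not divide, and most TNF is secreted in the first several hours after lipopolysaccharide is added. Modest cell loss by 20 hours would therefore not make the plated count misleading, and that count is the appropriate basis for the result.

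Another is that the supernatant contains only the TNF remaining after any uptake or degradation. This would matter if the aim were total synthesis or a secretion rate, but net accumulation at a stated time is the usual meaning of release in this assay. Background activation, for example from endotoxin in the serum, also appears minor, since the saline value is only 1% of the stimulated value and is subtracted.

The net concentration is 5,000 − 50 = 4,950 pg/mL, which in 1 mL is 4,950 pg per well. Dividing by 0.5 million cells gives 9,900 pg per million cells. The result should be reported as a mean net TNF release of 9.9 ng per million viable cells plated, measured after 20 hours of lipopolysaccharide stimulation.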